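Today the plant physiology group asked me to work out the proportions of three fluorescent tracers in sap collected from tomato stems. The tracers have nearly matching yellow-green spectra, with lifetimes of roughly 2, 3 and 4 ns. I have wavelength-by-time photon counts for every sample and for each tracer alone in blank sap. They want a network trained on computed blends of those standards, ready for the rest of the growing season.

I must bring every wavelength's decay to a starting height of 1, after blending the concentration-scaled standards and discarding one fixed set of dim, noisy channels. The samples get the same mask and scaling. A single divisor per matrix would let the network rely on tiny color differences that real sap mixtures may not reproduce, badly skewing the fractions while computed test blends still look excellent. Equal heights push it toward lifetimes. I have only thin evidence for this, so I will check both versions on sap spiked with known tracer ratios.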